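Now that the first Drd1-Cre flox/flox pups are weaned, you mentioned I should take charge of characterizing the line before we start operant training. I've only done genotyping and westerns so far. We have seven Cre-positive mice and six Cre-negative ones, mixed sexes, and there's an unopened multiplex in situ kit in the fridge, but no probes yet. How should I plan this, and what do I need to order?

Start by testing whether the gene is lost from D1 cells and spared in D2 cells, using the in situ kit. Check which Drd1-Cre you have, since the GENSAT driver can remove the mRNA from most accumbens shell D2 cells too, possibly through developmental Cre expression. Your allele may behave differently, so measure both populations against Cre-negative mice.

Order probes now, since custom ones can take several weeks. You need your target, Drd1 and Adora2a (or Drd2), each in a different channel, plus positive and negative controls. The target probe must sit within the floxed exons, or leftover transcript can make deleted cells score positive. Send the vendor the deleted region. If it's under roughly 300 bases, you'll probably need BaseScope instead.

Check the kit's expiry and whether it includes fluorophores, protease and wash buffer. You'll also want Superfrost Plus slides, a barrier pen, OCT, antifade mountant and, for RNAscope, access to a 40°C hybridization oven.

While you wait, re-genotype everyone, including a PCR for the deleted allele. That band in ear DNA, especially from a Cre-negative mouse, flags germline recombination. Weigh them weekly, and practice sectioning and staining on a spare wild-type brain.

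At about eight weeks, take three mice per genotype, balancing sexes as far as possible. Freeze the brains fresh in prelabeled molds, cut 14 to 16 micron sections through dorsal striatum and accumbens, and store them at −80°C. Put both genotypes on each slide, with germline-null tissue for background if available, and image with identical settings. Score a few hundred cells of each type per mouse, blind, and report the percentage expressing the target per animal. Retention is (conditional − null) / (control − null), ideally near zero in D1 cells and 100% in D2. If both drop, you can't attribute an operant phenotype to D1 cells alone without a validated adult D1-specific deletion. Look at cortex too, since Drd1-Cre lines can recombine there. If you have a good antibody, save one hemisphere's striatum for a western, though it can't show which cells lost the protein.

Run the remaining seven through open field and rotarod, and check food intake, since motor or feeding changes would confound operant results. That's only a pilot, so set up more breeders now for roughly 12 per genotype, and plan Cre-only controls because the transgene can itself affect behavior.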